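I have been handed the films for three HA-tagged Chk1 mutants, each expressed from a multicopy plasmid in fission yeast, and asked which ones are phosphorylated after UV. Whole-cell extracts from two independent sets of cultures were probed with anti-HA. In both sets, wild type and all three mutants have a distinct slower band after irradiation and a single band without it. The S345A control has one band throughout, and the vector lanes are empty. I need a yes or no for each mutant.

I will score all three as phosphorylated, because a clear, damage-induced shift counts as a positive. Is anything more needed? Extract blots mislead when the shifted fraction is too small to see, as can happen with multicopy expression. Had any mutant lacked the upper band, I would have immunoprecipitated it from 10 mg of protein and probed for phospho-S345 and HA before writing "no." But each one shifts in both sets of cultures, and the controls behave. I have no negative to question, so the existing films answer the request.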